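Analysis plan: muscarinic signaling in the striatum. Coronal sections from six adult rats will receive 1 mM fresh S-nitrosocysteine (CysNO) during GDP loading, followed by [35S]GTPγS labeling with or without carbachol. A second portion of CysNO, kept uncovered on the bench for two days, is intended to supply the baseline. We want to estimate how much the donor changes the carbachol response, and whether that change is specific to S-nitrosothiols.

The two-day portion will be analyzed as a treatment of its own, with buffer as the baseline. CysNO aged this long in light and air almost abolishes receptor-stimulated binding in rat brain sections, so comparison against it would greatly exaggerate the muscarinic enhancement produced by fresh donor. Breakdown products or changes in the synthesis mixture may be responsible.

Adjacent sections will receive buffer, fresh CysNO, aged CysNO or equally aged vehicle made without thiol. For each rat and treatment, the response will be carbachol-stimulated binding minus basal binding, and each response will be compared with that rat's buffer response. Inhibition by aged vehicle will implicate the mixture itself.

Specificity will be judged by reversal with 1 mM dithiothreitol during labeling, and by repetition with fresh S-nitrosoglutathione and S-nitroso-N-acetylpenicillamine. Nitroprusside at 0.5 mM and 8-bromo-cGMP at 0.25 mM, which do not reproduce the pattern, will serve as comparators.

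Inhibition by the aged portion will disqualify it as a control regardless of its absorbance. We will report fresh donor minus buffer as the primary estimate.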